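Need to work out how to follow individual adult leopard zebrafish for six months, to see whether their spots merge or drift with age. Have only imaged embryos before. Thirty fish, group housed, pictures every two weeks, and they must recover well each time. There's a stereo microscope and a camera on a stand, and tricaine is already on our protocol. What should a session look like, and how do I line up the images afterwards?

I'd anaesthetise each fish briefly and photograph both flanks with the stand camera, since an adult overfills most stereo microscope fields. Fast them for 24 hours, and set up diffuse lighting, fixed manual exposure and a ruler beforehand.

Use tricaine at your approved dose, typically about 160 mg/L in system water, buffered to pH 7 and at tank temperature. Once the fish rolls over and stops responding, usually within two minutes, lay it in a shallow dish on an agarose bed, just submerged to avoid glare. Finish within a minute, watching the gills. Recover it in aerated system water, expecting upright swimming within five minutes. If gill movement stops, flush fresh system water over them immediately. Try three fish first.

Identify individuals by their spot constellations, which is much easier in fixed groups of five or six. Elastomer tags are the fallback. Keep background and timing consistent, because pigment dispersal changes apparent spot size and can mimic merging.

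Align images in Fiji with BigWarp, using the eye, fin insertions and tail base as landmarks. Avoid aligning on spots, which would erase the drift you want. Use a similarity transform, or affine if body depth changes, and record standard length separately. Photograph a few fish twice in the first session, repositioning between shots, to learn how much apparent movement is just error.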